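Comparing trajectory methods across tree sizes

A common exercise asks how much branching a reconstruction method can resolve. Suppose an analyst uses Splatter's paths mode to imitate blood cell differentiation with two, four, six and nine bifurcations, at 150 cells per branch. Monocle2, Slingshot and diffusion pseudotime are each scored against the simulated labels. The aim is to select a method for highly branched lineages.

The usual approach blames falling scores on the methods, overlooking that the simulation can deteriorate too. With more bifurcations, Splatter increasingly places unconnected segments close together, creating short-circuits that penalize methods unequally.

Before ranking, calculate the proportion of nearest-neighbour links between branches with no common branchpoint, both in normalized expression and in each embedding. Confirm this unvalidated measure against plots coloured by true branch. Compare methods at tree sizes where such links are rare, reporting other sizes separately. Then repeat with a differently built simulator, screened identically, and trust only advantages that persist.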